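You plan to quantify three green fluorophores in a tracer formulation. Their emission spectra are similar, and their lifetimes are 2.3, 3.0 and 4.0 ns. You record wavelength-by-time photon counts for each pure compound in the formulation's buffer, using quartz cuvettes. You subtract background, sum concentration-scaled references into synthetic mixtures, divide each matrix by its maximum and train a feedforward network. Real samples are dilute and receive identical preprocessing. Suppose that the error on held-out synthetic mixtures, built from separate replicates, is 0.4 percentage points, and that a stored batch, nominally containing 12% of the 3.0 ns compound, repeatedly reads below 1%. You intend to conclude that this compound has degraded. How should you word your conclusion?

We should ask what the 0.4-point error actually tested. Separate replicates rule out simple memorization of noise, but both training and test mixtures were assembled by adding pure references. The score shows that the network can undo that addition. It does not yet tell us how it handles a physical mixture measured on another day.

Which features let it undo the addition so precisely? We may hope it uses lifetimes, but our single scale factor leaves the emission profiles available too. Even similar spectra can be told apart when test mixtures follow the references almost exactly. Those small differences become fragile evidence in a real formulation. Matched buffer and dilution reduce the obvious disturbances without guaranteeing spectral agreement that close, and repeated measurements would share any mismatch.

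We can force the network to use decay shape by bringing every channel to the same height after forming the mixtures. Dim channels must go, since scaling would amplify their noise. How much this matters is an empirical point that our reasoning cannot supply: whole-matrix scaling can make a component present at this level vanish, while lifetime-only analysis tends to restore it. The evidence is narrow, so a physical mixture of known composition is the useful test.

We should write: "Loss is unproven, because the model may be misreading small spectral differences." We should retrain and reanalyse with per-channel normalization and dim channels removed, including one fresh 12% formulation as a check.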